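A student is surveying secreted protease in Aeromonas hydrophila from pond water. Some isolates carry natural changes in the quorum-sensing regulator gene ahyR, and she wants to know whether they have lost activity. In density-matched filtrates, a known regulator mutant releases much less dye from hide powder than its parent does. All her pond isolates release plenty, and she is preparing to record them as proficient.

What might that quick verdict get wrong? It could pass deficient isolates. In Pseudomonas aeruginosa, hide powder can miss lasR-associated protease loss despite working on reference controls.

What should she measure instead? She should measure milk agar clearing and Elastin-Congo Red digestion against dilutions of parental filtrate, setting cutoffs between proficient and deficient controls. Isolates low on both casein and elastin are reduced, however strong their hide signal.

Must Aeromonas behave like Pseudomonas? No, that is an extrapolation. She can check by comparing all three substrates across parent and mutant pairs from different backgrounds.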